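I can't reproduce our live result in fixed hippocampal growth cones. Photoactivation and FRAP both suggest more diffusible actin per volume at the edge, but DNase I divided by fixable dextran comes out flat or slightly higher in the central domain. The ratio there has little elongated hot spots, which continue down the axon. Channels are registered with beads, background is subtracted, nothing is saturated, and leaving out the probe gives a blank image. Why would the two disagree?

My best bet is that the hot spots are mitochondria, which are elongated, crowd the central domain and continue down the axon. They bind DNase I and exclude dextran. Both inflate the central ratio and can hide an edge enrichment.

Look at the two raw channels in your existing images. Dextran holes point to volume exclusion, while DNase I peaks point to probe binding. Then load a fixable MitoTracker (about 100 nM for 20 minutes) before fixing. If it matches the spots, mask those pixels in both channels with a small margin and recalculate. Make the mask from MitoTracker, so you aren't simply removing high ratios.

DNase I also binds filament pointed ends, so check the net bias in your cells. Extract living sister cultures for 3 to 5 minutes to remove monomer (1% Triton in isotonic cytoskeleton-stabilizing buffer with 4% PEG 35,000 and 10 µM each of phalloidin and taxol). Wash once, then fix, stain and image identically. For each region, divide extracted by fixed-first DNase I intensity, ignoring dextran, which washes out. A higher fraction centrally means your ratio probably understates edge enrichment.

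If the masked profile stays flat and the residual doesn't explain it, suspect monomer loss from the thin edge during fixation and permeabilization. Use warm 4% formaldehyde with 4% sucrose, and compare your usual permeabilization with two minutes of 0.05% Triton. Also try vitamin D-binding protein or the JLA20 antibody, which detect G-actin without binding DNA and may work better after brief cold acetone permeabilization.

The methods also measure somewhat different pools, since live mobility includes short oligomers and rapidly recycling filaments. If a second probe is also flat, repeat the live measurement with nonpolymerizable actin (R62D or G13R) against a soluble fluorescent protein. Persistent edge enrichment would support your live result.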